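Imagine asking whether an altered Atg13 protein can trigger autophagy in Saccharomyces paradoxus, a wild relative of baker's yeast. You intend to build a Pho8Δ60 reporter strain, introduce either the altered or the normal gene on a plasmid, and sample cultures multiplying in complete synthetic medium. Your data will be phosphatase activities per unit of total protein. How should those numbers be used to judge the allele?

Pho8Δ60 activity measures a stock of enzyme that has been delivered to the vacuole and activated. A stock depends on losses as well as supply.

Let A be activated enzyme per unit protein, k its rate of supply, and μ the specific growth rate. Ignoring degradation, a simple model gives

dA/dt = k − μA.

In steady growth, A settles at k/μ. Modest supply and fast growth could therefore leave an active mutant close to background. Lowering μ would let A build up, whereas a wild type with k near zero would gain little. This suggests comparing the strains under arrest while keeping them fed.

In S. cerevisiae with plasmid-borne Atg13-44A, hydroxyurea (HU) does turn a slight signal into a strong one, and wild type stays low. The model is the likely explanation, but HU stress might also increase k in the mutant. You therefore cannot solve for untreated flux from an HU reading. In S. paradoxus, check for the effect as follows.

1. Grow both strains to log phase with the same medium and vector.
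2. Dilute to OD600 0.3 and divide each into three.
3. Bring one portion to 200 mM HU, using 1 mL of fresh 2 M stock per 9 mL of culture.
4. Leave another untreated, and deprive the last of nitrogen as a positive control.
5. Record OD to see whether HU slows this species, and assay at four hours. To check that TORC1 remains active, blot for Sch9 phosphorylation at the site corresponding to Thr737, beside starved cells.

If HU raises wild type as well, the comparison is confounded. If it raises neither, despite slower growth and a working starvation control, report no detectable induction under these conditions. Reserve any claim of induction without HU for a difference between untreated cultures. If HU raises only the mutant, retain the allele and confirm bulk autophagy by showing that the signal requires Atg17 but not Atg19.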